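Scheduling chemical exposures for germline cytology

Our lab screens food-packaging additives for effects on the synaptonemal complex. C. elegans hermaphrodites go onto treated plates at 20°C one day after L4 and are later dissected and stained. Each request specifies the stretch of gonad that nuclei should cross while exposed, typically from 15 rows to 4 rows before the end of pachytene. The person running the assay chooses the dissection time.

1. Count back from where pachytene rows narrow to two nuclei, because the speed zones are measured from that landmark.

2. Divide the path at rows 20 and 12. Nuclei decelerate from about 1.2 rows per hour in early pachytene to 0.79 between those marks and 0.57 afterward, so allowing an hour per row ends late exposures too soon.

3. Sum rows ÷ speed for the pieces. The typical request needs 3 ÷ 0.79 + 8 ÷ 0.57, or about 18 hours, although it spans only 11 rows.

4. Add the uptake delay, since nuclei keep moving while the compound gets in.

5. Calibrate on treated plates, because these speeds come from few animals and chemicals can alter progression or ovulation. Photoconvert three rows of H2B::Dendra2 at 405 nm, reimage about 10 hours later, and divide the band center's displacement by the interval. Use at least five gonads per region, with biological replicates.

6. If you cannot calibrate, also dissect a few hours earlier and later to cover the uncertainty.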